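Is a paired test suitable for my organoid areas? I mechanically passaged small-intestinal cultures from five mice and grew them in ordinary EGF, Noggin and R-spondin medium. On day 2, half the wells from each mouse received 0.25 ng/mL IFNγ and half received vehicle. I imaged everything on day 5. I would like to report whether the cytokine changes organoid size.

**Best answer:** The standard approach is to compare treated wells directly with vehicle, which can mislead if IFNγ goes on immediately after passaging. Injured fragments then fail to establish, and the loss passes for poor growth. Yours had two days to recover, well beyond the 90 minutes that suffices at this dose, so the direct comparison is sound. Your three-day exposure also stops before the five days associated with stem cell depletion.

Go ahead and average log area for each mouse and condition, run a paired t-test, and report the back-transformed ratio with its confidence interval.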